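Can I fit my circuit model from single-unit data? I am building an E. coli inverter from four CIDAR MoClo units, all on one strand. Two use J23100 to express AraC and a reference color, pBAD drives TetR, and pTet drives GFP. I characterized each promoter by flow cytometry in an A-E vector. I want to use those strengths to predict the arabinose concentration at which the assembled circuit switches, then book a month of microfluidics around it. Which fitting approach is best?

No fit will be dependable until those strengths apply to the assembled circuit. You measured everything behind scar A, but three units will sit behind other scars. RNA polymerase contacts that DNA, and four changed bases can shift expression more than tenfold. Expect J23100 to lose roughly that much behind E, and pBAD to suffer behind F. Less AraC or TetR can move the switching point or prevent switching. One correction factor will not work, because each promoter responds differently.

First check your margins. A reporter at B times autofluorescence will read 1 + (B - 1)/f after an f-fold drop. Allow tenfold for unmeasured combinations, and try that change in your model. If the circuit tolerates it, build and measure. Otherwise, since only one unit can keep A, insulate. Spacers designed to be neutral are unreliable, so screen them:

1. Measure each promoter with a fluorescent reporter behind every junction it will use. Take your working A-E levels as targets and the worst contexts as templates.
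2. Insert 36 random bases between scar and promoter. Run inverse PCR with two 5'-phosphorylated primers, each extended by 18 degenerate bases, then digest with DpnI and blunt-ligate.
3. Collect cytometry geometric means for about two 96-well plates per library. Test pBAD and pTet induced and uninduced, with their regulators present.
4. Retest and sequence clones that match the targets. If none do, change the promoter or ribosome binding site.
5. Treat each spacer and promoter as one part. Give your two J23100 copies different spacers to limit recombination.
6. Swap junctions or reorder the units, and check that levels and induction ratios hold.

Consider insulating pTet too, since that can help a circuit even though it is fairly insensitive to scars. Support for this approach covers only a few promoters, and polymerase can reach past the spacer. Fit to the insulated parts and verify the complete inverter before booking anything.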